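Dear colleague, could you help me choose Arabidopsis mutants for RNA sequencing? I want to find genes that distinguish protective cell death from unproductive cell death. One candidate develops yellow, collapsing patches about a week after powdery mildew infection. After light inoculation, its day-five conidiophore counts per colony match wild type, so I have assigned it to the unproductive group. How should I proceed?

Retest that assignment before sequencing, because your comparison depends on it. Mildew needs living tissue, and light inoculation can delay necrosis until after scoring, making a resistant mutant look susceptible.

Inoculate mutant and wild type together at roughly 100 conidia/mm². Stain with trypan blue at seven days, count conidiophores in random fields, including necrotic and empty ones, and divide by the area examined. Keep a lightly inoculated comparison. These conditions have limited support, so confirm that lesions precede harvest by about three days. If sporulation is reproducibly lower, reclassify the mutant as resistant.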